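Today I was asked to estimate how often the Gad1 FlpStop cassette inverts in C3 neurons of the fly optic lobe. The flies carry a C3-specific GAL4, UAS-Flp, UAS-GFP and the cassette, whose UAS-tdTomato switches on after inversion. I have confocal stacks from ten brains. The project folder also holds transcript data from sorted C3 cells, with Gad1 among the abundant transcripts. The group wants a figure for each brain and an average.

Can I simply count red cells? The tdTomato sits inside an endogenous gene, and such a reporter can stay completely dark despite GAL4 and Flp. That happens when, for instance, a Gad1 or VGlut insertion is used in a cholinergic neuron. The suggested reason, still unproven, is that a cell which shuts down the host locus shuts down the reporter too. With a pairing like that, I would want to see the allele work under a broad driver before blaming the stock.

So the question is whether C3 expresses Gad1, and the sorted-cell data show that it does. These are GABAergic cells using the very locus that carries the cassette. I have no reason to set up extra crosses, and the ordinary count will do.

I will outline the GFP-positive cell bodies with the red channel hidden, then score each for tdTomato. For each brain, I will divide double-positive cells by GFP-positive cells. I will report the ten fractions with their mean and spread, describing them as the usual lower bound on inversion.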